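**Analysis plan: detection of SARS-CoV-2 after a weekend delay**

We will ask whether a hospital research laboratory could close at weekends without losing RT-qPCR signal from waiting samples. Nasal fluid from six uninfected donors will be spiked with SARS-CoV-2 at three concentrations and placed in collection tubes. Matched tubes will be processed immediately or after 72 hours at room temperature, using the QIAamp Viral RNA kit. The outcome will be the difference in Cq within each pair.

**Preparation.** Before receiving samples, all tubes will be filled with 1 mL of freshly made 0.4 mg/mL proteinase K in water. Viral RNA in spiked nasal fluid is stable in this solution for three days at room temperature, and the dilute enzyme itself remains active in water for more than two weeks. Adding enzyme at processing would require opening unheated specimens.

**Processing.** Closed tubes will be heated under appropriate containment for 30 minutes at 37°C, followed by 30 minutes at 75°C. This treatment removes detectable infectivity from cultured virus. Tubes containing nasal fluid will be handled as infectious pending local confirmation. We will extract 140 μL into a 40 μL eluate.

**Analysis.** We will subtract immediate Cq from delayed Cq and report the mean and confidence interval at each concentration, counting nondetections separately. We expect differences near zero. Stability will not be credited specifically to the enzyme, because intact virions and dilution could also explain it.

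**Scheduling.** Samples will enter their tubes at noon on Friday, and heating of the delayed set will begin at noon on Monday.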